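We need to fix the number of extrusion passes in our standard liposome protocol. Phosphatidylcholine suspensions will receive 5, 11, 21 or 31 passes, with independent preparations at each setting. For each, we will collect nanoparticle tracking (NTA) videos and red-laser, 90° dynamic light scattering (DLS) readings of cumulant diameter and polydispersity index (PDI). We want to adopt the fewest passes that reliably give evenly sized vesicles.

The decision will rest on PDI together with the relative variance (RV) of the native, number-weighted NTA distribution. We will not transform NTA to thin-shell intensity weighting. Doing so seldom helps the means much and typically gives an RV only about three-fifths of PDI, which could persuade us to stop extruding while the vesicles are still polydisperse.

Counts Nᵢ in diameter bins dᵢ will come from iterative maximum likelihood, initialised uniformly and halted when chi-squared between the observed and modelled mean squared displacement histograms shifts by less than 1%. We will then compute pᵢ = Nᵢ/ΣNᵢ, m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m².

Bead standards and an aggregate search will follow if RV and PDI differ by more than about 0.08, or if m falls over 20% below the cumulant diameter, allowing 40% for PDI near 0.3. These bounds are provisional because their evidence base is narrow.

We will select the lowest pass count at which both widths stay under 0.1 across preparations. If none qualifies, we will revise the protocol.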